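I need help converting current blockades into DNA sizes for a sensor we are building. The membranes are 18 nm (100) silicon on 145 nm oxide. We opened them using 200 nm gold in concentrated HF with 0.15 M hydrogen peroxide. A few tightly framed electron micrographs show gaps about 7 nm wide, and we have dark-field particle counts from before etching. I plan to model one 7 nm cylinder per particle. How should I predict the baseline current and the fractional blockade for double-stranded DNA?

Establish the shape of those openings before calculating either quantity, and expect to remake the chips with less peroxide. At 0.15 M, gold of this size can track sideways through thin silicon, even in an HF-rich bath. It leaves slits below 10 nm in width and up to micrometers in length, so your close-ups may show short stretches of long cuts. These would pass far more current and give much smaller fractional blockades than your model predicts.

1. Reimage the existing chips by SEM with fields several micrometers wide. Exclude any with slits.
2. Prepare replacements with the same gold, counting it by dark-field microscopy. At low peroxide, particles exceeding 1.1 times the silicon thickness come away and leave pores of 4–5 nm. Those between 0.8 and 1.1 times can stick, and smaller ones pass through.
3. Make fresh etchant with about 20 mM peroxide and 19 M HF, using water, 49% HF and 30% H2O2 in volume proportions of 160:320:1. This is the decisive change.
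4. Protect the rear oxide and expose a test chip to 10–20 µL for around 60 seconds. Full HF safeguards are mandatory, as a small skin exposure can cause death.
5. Repeat the wide survey, then zoom in. If slits persist, use half as much peroxide at the same HF concentration. The recipe has limited, qualitative backing and needs recalibration for weaker HF, other doping or other catalysts.
6. Inspect the oxide by differential interference contrast. Judge roundness from circular undercuts, commonly 200–300 nm wide, since harmless surface tracks also occur. Count undercuts exceeding 180 nm as open channels, and measure pore diameters by TEM.

You can then estimate each pore's conductance as G = σ/[4L/(πD²) + 1/D], where σ is solution conductivity, L is pore length and D is diameter. This neglects surface charge and the oxide cavity. Sum over open pores and multiply by voltage for the baseline. For a single pore, the fractional blockade is roughly (2.2 nm/D)², which you should calibrate with known DNA.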